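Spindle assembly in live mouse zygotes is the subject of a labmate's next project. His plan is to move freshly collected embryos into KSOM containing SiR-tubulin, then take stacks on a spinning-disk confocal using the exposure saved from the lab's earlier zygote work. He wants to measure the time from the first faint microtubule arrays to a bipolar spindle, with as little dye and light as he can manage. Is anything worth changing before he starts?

One step deserves a pilot. His plan leaves the zona pellucida on, which saves handling but might cost signal. With a mix of SPY555-DNA and SPY620-Actin, mouse zygotes reportedly stain far more brightly after the zona is removed with acid Tyrode's. SiR-tubulin is a different probe and may not benefit, but faint early arrays make it worth finding out.

He should split one collection of siblings into intact and stripped groups of roughly ten. Stripping means a short exposure to acid Tyrode's, followed at once by a KSOM rinse, all before dye is added. Both groups then get his usual SiR-tubulin concentration and incubation, side by side, so that removal is the only difference.

At the microscope, he should set aside the saved exposure. It came from intact embryos and could saturate on stripped ones, hiding the very difference he is looking for. He should find unsaturated settings on whichever group is brighter and use them for both. The comparison is background-subtracted intensity at a matched stage, such as metaphase, since the tubulin signal changes as the spindle forms.

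He should then let the embryos finish dividing and record mitotic timing and cleavage. Nobody has established that removal leaves zygotes unharmed, and a delay would go straight into his measurement. Unstained embryos, some intact and some stripped, can be followed in transmitted light. A delay in the unstained stripped group points to removal, while one confined to the stained groups points to dye or illumination.

The review recommends one pilot session before the main series. If stripped zygotes give clearly stronger spindle signal and divide as well as their intact siblings, he should adopt removal and save a new exposure chosen on them. If either test fails, he should run the series with the zona on.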